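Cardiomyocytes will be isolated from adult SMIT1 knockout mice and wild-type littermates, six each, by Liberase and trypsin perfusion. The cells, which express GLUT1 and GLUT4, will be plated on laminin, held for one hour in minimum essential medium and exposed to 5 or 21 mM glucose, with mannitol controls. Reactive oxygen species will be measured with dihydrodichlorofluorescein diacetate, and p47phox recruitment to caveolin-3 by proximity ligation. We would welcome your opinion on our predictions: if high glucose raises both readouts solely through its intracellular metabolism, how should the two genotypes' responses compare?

Glucose enters adult cardiomyocytes mainly through the facilitative carriers GLUT1 and GLUT4, after which hexokinase phosphorylates it for glycolysis, the pentose phosphate pathway and other routes. SMIT1 is a sodium-coupled myo-inositol transporter. It can carry glucose, but with low affinity, and should supply very little of the total that these cells metabolise. Deleting it leaves the main entry routes and the metabolic enzymes in place.

The point to weigh is whether the knockout could nevertheless reduce glucose supply enough to imitate a specific role for SMIT1. That would require SMIT1 to carry a substantial share of uptake at 21 mM, or its absence to cause a marked loss of GLUT activity. Even without added insulin, GLUT1 and the GLUT4 already at the surface provide basal transport, and nothing described suggests that either would be impaired. Both genotypes also undergo the same digestion and recovery, so any effect of preparation on surface transporters should be shared.

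If intracellular metabolism is solely responsible, the two genotypes should therefore respond about equally. Raising glucose from 5 to 21 mM should increase dye oxidation and the number of p47phox and caveolin-3 ligation spots by similar amounts in knockout and wild-type cells. Mannitol at matched osmolarity should leave both readouts near their 5 mM values.

The appropriate comparison is the glucose-induced change in each heart, with six hearts per genotype as the replicates. Report the difference between genotypes with its confidence interval, so that readers can see how large an effect has been excluded.

Similar responses would fit the metabolic hypothesis, although they would not prove it, since other SMIT1-independent mechanisms predict the same outcome. A response that is lost or strongly blunted in the knockouts would argue against metabolism alone and point to a requirement for SMIT1.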